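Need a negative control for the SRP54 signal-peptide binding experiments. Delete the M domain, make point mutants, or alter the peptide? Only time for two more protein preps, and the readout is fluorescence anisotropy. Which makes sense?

Alter the peptide, which costs no protein preps. Replace two or three central hydrophobic residues with aspartate, keeping the length and fluorophore the same, and titrate SRP54 against both versions at about 10 to 20 nM probe. Also check that unlabelled wild-type peptide competes and the altered one doesn't, which excludes binding through the dye.

Spend one prep on an M-domain groove mutant with two charged substitutions, checking its folding by gel filtration, and keep the other for fresh wild type. Single conservative changes often do little in this flexible groove. Deleting the M domain is the fallback if the mutant misbehaves, but it also removes SRP RNA binding.

Spin the peptides before use and watch total fluorescence, since aggregation can mimic binding.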